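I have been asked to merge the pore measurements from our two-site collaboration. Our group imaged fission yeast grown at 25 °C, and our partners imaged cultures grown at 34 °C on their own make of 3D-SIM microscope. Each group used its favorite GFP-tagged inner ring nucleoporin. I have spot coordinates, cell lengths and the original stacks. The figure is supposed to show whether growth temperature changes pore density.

Temperature changes together with marker and microscope here, so I cannot isolate its effect from these files. Both tags being in the inner ring doesn't rescue me. Nucleoporins can give consistently different counts despite a shared subcomplex and matched brightness.

I'll ask that we swap strains, and that each site image both temperatures with both strains in every independent run. The 25 °C samples will give each marker its own baseline. That also tells me our offset, which matters because the evidence for marker effects comes from just one pipeline.

At each site I'll check and fix detection settings, select cells at the same stage, and divide counts by convex hull area. Then I'll divide each warm-grown density by the 25 °C mean for that strain, site and run. Only those ratios get compared across markers and sites.

Could simulations save the existing data? They would estimate each microscope's losses from merged spots, but the marker offset would remain. I'll also check raw, background-subtracted fluorescence per area, in case warmth merely clusters the pores.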